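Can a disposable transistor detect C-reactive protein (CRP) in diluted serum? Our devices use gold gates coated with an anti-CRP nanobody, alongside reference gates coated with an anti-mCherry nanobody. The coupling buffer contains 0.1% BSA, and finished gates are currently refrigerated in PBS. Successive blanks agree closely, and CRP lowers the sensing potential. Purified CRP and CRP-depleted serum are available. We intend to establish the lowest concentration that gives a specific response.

A detection limit taken straight from subtracted readings could be too optimistic. Serum proteins can raise a BSA-blocked reference's potential without remaining attached, and subtracting that rise mimics the fall caused by CRP. Agreement among protein-free blanks cannot exclude this.

We will accordingly replace PBS storage with overnight conditioning of every gate at 4 °C, using 10 nM lysozyme (about 0.14 µg/mL) in 1× PBS. Gates will then receive a PBS wash, 15 minutes in room-temperature sample buffer, and a wash and baseline reading in 0.001× PBS. Samples will be applied for 15 minutes at physiological salt concentration, then washed off and read likewise.

Treated and untreated spare references will face depleted serum and the whole CRP series. Acceptance requires treated references within blank variation, a preserved CRP response in the unsubtracted sensing traces, and no comparable response to unrelated proteins. Should lysozyme interfere, we will screen alternative dilute protein blockers.

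The cutoff will be the mean of protein-exposed references minus three standard deviations. The mechanism is unknown and clinical samples can occasionally move conditioned references, so we will inspect every reference trace.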